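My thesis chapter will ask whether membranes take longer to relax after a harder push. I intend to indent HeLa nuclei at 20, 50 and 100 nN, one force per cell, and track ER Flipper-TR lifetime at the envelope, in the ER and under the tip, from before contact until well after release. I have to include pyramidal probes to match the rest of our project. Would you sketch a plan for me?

Keep your pyramids, but budget for a sharpened cylinder of similar stiffness alongside them. After deep indentation, removing a pyramid pushes lifetime higher still in all three regions. Expect that at the envelope at 50 and 100 nN, but don't assume it at 20 nN. Fitting every trace as a decay from release could therefore make a difference in the withdrawal response look like slower relaxation.

Pilot each force with identical hold time and retraction speed. Take repeated images during the hold, one directly after release and further ones later, because nobody has established how long the increase persists. For each cell and region, subtract the final held lifetime from the first released one, and weigh the result against the hold's variability and slope. Where the slope is upward, add cells that remain indented equally long overall.

Cylinders avoid the increase, but deform nuclei more and puncture at lower force. Their envelope lifetime dips between 10 and 50 nN, possibly through puncture, so don't assume intact membranes even at your lowest setting.

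Wherever pyramids give a clear upward step, report it separately from relaxation, and use the cylinder series to compare recovery across forces.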